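Anyone genotyping a cattle mycoplasma would assume that primers from the reference strain report on the drug's target gene. I've been reading why they fall short. Many isolates hold another, quite different version that doesn't amplify, so its mutations go unread and susceptibility is overstated. An assay fitted to one variant makes the others look nonexistent.

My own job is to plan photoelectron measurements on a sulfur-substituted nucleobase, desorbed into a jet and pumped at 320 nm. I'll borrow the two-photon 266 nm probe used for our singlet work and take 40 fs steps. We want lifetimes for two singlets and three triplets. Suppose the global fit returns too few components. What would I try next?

I too would be trusting a tool beyond the variants it was chosen for. The singlets are my reference strain, and a triplet with a different hole could be the unamplified gene. Ionization usually leaves the hole where it is, so a deep one demands a high cation state. That probably hides a step in nitroaromatics. Here I can only suspect it, but it would make my cascade look too quick. Unlike a primer, my probe would need more energy rather than a closer match.

I mustn't call a missing state short-lived until I know I could see it. I'll calculate all five configurations, flag triplets with no low singlet twin, and subtract each state's gap to its correlated cation, at that state's geometry, from my 9.3 eV. Comfortable margins would point to fast decay or overlap. Otherwise I'll apply for extreme-ultraviolet time, and meanwhile look for a slow intermediate by transient absorption with the 320 nm pump, in the least polar workable solvent.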